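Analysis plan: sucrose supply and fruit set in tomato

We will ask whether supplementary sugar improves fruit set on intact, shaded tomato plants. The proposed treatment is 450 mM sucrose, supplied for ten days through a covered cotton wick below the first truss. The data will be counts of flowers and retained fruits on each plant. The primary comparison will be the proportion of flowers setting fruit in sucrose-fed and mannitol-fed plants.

The feeding route will be fixed after a pilot. In 'Radrazz' roses near 18°C and 70% humidity, evaporation crystallizes sugar solutions of 300 mM or more on protected wicks, with an undetermined effect on delivery. That threshold may not transfer to tomato.

We will wick-feed a few plants 450 mM sucrose for ten days, alongside 200 mM controls, then unwrap and examine every wick from end to end. This reveals only whether crystals form.

Clean wicks will be retained. If crystals appear, we will adapt the rose alternative: strip a nearby leaf to its two basal leaflets, immediately immerse the cut central stalk in a 1.5 mL reservoir, keep it submerged, and recut 0.5 cm after a week. Mannitol controls will follow the chosen route.

Either route needs verifying in tomato. About 3% of the sucrose will be ¹³C-labeled, and stems and trusses from additional plants will be compared with same-route water controls on days four and eight. We will interpret unchanged fruit set as a lack of response only if enrichment confirms delivery.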